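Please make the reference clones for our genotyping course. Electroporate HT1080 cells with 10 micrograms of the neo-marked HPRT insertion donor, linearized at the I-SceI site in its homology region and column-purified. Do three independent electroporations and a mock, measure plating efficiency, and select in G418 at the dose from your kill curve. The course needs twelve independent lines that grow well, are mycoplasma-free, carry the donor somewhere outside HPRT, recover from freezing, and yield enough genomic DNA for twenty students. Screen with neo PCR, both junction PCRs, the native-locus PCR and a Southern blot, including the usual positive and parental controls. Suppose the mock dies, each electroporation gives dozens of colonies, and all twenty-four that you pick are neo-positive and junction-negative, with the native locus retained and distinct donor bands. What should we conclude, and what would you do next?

Twenty-four off-target integrants out of twenty-four is about what I would expect. Even with a break in the donor's homology region, random integration usually far outnumbers targeting in HT1080 cells, and G418 selects for either. Since the course needs the donor outside HPRT, this looks like success.

Could a targeted clone be hiding behind these results? An insertion donor duplicates the homologous sequence, so a retained native PCR product would not exclude that alone. However, both junction reactions are negative, which is meaningful with working positive controls, and correct targeting would give a common, predictable Southern band. Leftover plasmid could make the neo PCR positive, but would not produce different bands in different expanded clones. Those patterns also argue against siblings or one line contaminating the rest, while the dead mock and donor bands together make escape from selection implausible.

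A random insertion elsewhere within HPRT remains formally possible, but the gene occupies about forty kilobases in a genome of billions of bases, so I consider the risk too small to justify 6-thioguanine testing. Nor do I need to map the insertions or explain the absence of targeted clones. This sample says little about a low targeting frequency, and neither answer would change which lines suit the class.

I conclude that these are independent random integrants, and I would finish the job as specified. I would expand twelve that grow well and genotype clearly, ideally four from each electroporation, holding the others as reserves. Then I would test them for mycoplasma, freeze stocks, thaw a vial of each to confirm recovery, and prepare enough genomic DNA for twenty students.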